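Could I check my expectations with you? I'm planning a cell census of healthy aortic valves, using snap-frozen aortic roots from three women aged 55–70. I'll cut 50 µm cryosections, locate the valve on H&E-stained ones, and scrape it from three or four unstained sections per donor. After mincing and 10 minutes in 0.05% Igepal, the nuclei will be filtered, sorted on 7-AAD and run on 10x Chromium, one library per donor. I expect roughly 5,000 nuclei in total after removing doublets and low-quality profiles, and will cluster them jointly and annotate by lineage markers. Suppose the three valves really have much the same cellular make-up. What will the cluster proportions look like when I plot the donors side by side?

If this census ended up showing false donor differences despite clean sorting and good libraries, I would look back to the scraping. An aortic smooth muscle nucleus passes 7-AAD, doublet and quality filters perfectly well, and H&E on a neighbouring section shows where the valve was, but not what you collected.

That error is quite likely here. Leaflets are thin, sparsely cellular and attached to more cellular wall, with a boundary that is hard to follow unstained. If wall yields roughly three times as many nuclei per area, including just 10% by area would supply a quarter of your nuclei. Three or four adjacent sections also sample only a 150–200 µm slab, so differences in hinge versus leaflet content won't average out. By comparison, counting noise is only a percentage point or two, unless one library is very small.

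I would therefore expect mostly shared clusters in noticeably different proportions, even with identical valves. The likeliest pattern is a variable MYH11/CNN1-positive smooth muscle fraction, perhaps with wall fibroblasts, diluting the interstitial and endothelial fractions. Don't read that as donor biology. Scrape free leaflet well clear of the hinge at matched levels, stain the scraped slides to see what was removed, and check proportions by immunostaining intact sections.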